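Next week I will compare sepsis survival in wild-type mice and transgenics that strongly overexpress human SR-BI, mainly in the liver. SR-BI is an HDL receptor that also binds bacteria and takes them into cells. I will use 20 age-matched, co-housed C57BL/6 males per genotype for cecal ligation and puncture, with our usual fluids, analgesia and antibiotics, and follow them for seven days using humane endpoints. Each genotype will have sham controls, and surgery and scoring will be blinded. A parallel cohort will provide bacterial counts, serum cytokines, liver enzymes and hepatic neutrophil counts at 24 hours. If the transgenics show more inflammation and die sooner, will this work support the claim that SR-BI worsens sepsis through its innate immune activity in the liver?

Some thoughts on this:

Earlier deaths, higher cytokines and more hepatic neutrophils would show that the transgenics tolerate sepsis badly. Attributing that to innate immune activity requires that the receptor has not made them vulnerable in some other way, and SR-BI's main job is taking cholesterol from HDL.

Strong hepatic overexpression sharply lowers plasma HDL, which carries most circulating cholesterol in mice. Their adrenal glands rely heavily on that supply to make corticosterone under stress. The transgenics could therefore enter surgery with depleted adrenal cholesterol and fail to mount the steroid surge that restrains cytokines and supports blood pressure. HDL also binds and neutralises bacterial lipopolysaccharide, so its loss removes another protection. Either route could produce more inflammation, liver injury and earlier death without any change in bacterial recognition by the liver.

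The shams would not resolve this, because a mouse with little adrenal reserve may cope with a laparotomy yet fail during sepsis. Nor would bacterial counts, since greater inflammation at a similar bacterial burden fits both stronger sensing and weaker hormonal restraint.

Differences in gut flora could change the infection produced by puncture, but co-housing on a shared background reasonably limits that. Surgical variation is also unlikely to favour one genotype with a blinded operator. Twenty mice per group could miss a modest survival difference, though that would not explain away a clear one.

As designed, the work would support the claim that SR-BI overexpression worsens sepsis, but I am confident it could not establish a hepatic innate immune mechanism. HDL depletion with an inadequate steroid response is a serious competing explanation. I would measure HDL and corticosterone at baseline and in the first hours after surgery, and add a vehicle-controlled corticosterone replacement arm if the response is blunted. Loss of the survival gap would point towards adrenal insufficiency, while a persisting gap would still leave low HDL itself as a possible cause.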